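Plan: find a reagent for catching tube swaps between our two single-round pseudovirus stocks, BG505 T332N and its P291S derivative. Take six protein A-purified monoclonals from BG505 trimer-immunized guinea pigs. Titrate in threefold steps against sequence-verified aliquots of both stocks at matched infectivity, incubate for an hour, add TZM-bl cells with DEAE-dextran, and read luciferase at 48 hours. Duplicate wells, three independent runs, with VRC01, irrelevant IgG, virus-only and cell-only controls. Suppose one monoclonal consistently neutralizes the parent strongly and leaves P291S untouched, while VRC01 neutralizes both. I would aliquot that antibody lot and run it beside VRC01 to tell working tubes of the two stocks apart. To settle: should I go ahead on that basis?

I first want to know whether a single substitution could plausibly give such a clean split. BG505 lacks a glycan at position 289, and changing proline 291 to serine creates the signal for adding one. That would cover part of an exposed patch that antibodies from trimer-immunized animals can target. Incomplete glycan occupancy might leave some P291S virions sensitive, but a large sensitive fraction would have appeared as partial neutralization. The test also works whether or not this explanation is right.

Could the mutant stock simply soak up the antibody? Matched infectivity does not mean matched Env, since a less infectious stock brings more particles and shed protein. As a rough estimate, IgG at 1 microgram per milliliter is 7 nanomolar, while Env at tens of nanograms per milliliter is well under 1 nanomolar. Depletion could shift the dilute end of a curve, but it is unlikely to flatten a whole titration. VRC01 neutralizing both stocks also argues against a general Env excess or a saturated luciferase signal.

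Contaminants from protein A purification, or toxicity with DEAE-dextran, could lower the signal and mimic neutralization. However, both viruses meet the same antibody preparation and cells, so I would expect both to be affected. Drift is similarly unlikely, because single-round viruses are not passaged, and keeping one aliquoted lot avoids variation between antibody batches.

In routine use, a dead tube could be hard to interpret, but virus-only wells would expose it, and VRC01 confirms that any signal can be neutralized. A small admixture of one stock in the other could escape notice, but the job is to catch swaps between two known stocks, which should give the full difference.

I would go ahead as planned. Given a consistent split on sequence-verified aliquots, I am confident that the risk of misidentifying a swapped tube is low.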